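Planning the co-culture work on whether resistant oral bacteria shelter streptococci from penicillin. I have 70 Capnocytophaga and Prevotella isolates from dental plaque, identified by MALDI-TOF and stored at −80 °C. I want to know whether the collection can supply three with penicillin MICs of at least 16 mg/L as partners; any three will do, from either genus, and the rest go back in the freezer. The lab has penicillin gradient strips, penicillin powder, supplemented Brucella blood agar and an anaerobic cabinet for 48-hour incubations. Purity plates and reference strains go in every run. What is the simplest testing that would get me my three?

I only need three isolates over a line, so there is no reason to characterise all 70. Beta-lactamase production is common in both oral Prevotella and Capnocytophaga, which makes it likely that the collection holds enough. The choice is between using the strips and pouring penicillin plates from powder.

Would strips be accurate enough? They can differ from agar dilution by a doubling step, which would matter if I were estimating resistance rates or ranking isolates. Here I can take whichever ones clear 16 mg/L comfortably, and missing a borderline candidate costs me nothing. Both the low-range and high-range strips extend past that value, so even growth right up to the top of the scale answers my question.

Could the two genera behave differently enough to mislead me? They may grow at different rates, but I am not comparing them, and both should give readable lawns on supplemented Brucella blood agar after 48 hours in the cabinet. A poor grower simply gets passed over. Penicillin decay during incubation or a heavy inoculum could push readings upwards, but the ordinary standardised suspension and these incubation conditions are what the method expects, and my reference strains and purity plates already cover a faulty run or a resistant contaminant. A single screening concentration in agar would handle many isolates cheaply, though I would have to revive them all and prepare fresh plates to benefit. As for whether resistance actually shelters streptococci, the co-culture is there to find that out.

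I'll revive about a dozen isolates from across both genera, subculture them, and put one penicillin strip on a lawn of each, reading at 48 hours. I'll keep the first three that read at least 16 mg/L, taking the highest if there are more, and thaw another dozen only if I fall short. I expect one or two rounds to do it, though that depends on the collection, and once I have three the testing is finished.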